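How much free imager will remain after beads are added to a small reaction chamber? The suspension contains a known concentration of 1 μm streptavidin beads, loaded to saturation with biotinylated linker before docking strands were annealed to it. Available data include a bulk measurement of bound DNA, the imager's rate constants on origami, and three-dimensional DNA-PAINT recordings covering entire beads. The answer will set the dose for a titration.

At equilibrium, total imager equals c + BNc/(K_d + c), where c is free imager, B is molar bead concentration, N is reachable sites per bead and K_d = k_off/k_on. Bulk DNA cannot supply N because it includes unreachable strands. Such beads can have hundreds of usable sites against a capacity of hundreds of thousands, so nominal loading could inflate predicted uptake a thousandfold.

The recordings do contain N. An empty site captures imagers at rate k_on × c. At low occupancy it therefore averages n = k_on × c × t visits in time t, and the bead yields E ≈ Nn events. Visits are random, so near n = 1 about a third of sites go unseen while others repeat.

Accordingly, merge consecutive, colocated detections into events over each whole bead. Simulate binding and release for a range of N, and invert the resulting relation between N and E. Solve the balance with these counts and the same k_on, since an overestimated rate lowers N proportionally. Evidence for the shortfall is narrow, so verify your counts at a second imager concentration.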